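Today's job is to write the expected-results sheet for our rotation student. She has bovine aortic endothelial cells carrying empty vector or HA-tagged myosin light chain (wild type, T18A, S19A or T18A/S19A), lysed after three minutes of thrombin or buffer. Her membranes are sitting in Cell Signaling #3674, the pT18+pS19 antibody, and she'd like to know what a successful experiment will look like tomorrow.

I'll go through the stimulated lanes one at a time. Wild type gets a band. T18A and T18A/S19A get none. S19A gets a band too, and I should underline that, or she'll assume she swapped tubes. Its T18 can still be phosphorylated, which is enough for this antibody to bind the mutant on a membrane. She mustn't record it as di-phosphorylated.

Tomorrow's blot can't prove that interpretation, so I'll schedule a 10% gel with 30 μM Phos-tag and 60 μM MnCl2. Parallel total-MLC and #3674 blots should place the S19A signal level with the middle, one-phosphate form of HA-tagged wild type. The vector lane will identify endogenous bands. A pS19 blot adds an identity check, since it should detect T18A and miss S19A.

She may object that the antibody recognizes only di-phosphorylated MLC in normal lysates and barely stains S19A cells. Both are true, but specificity has to be shown per mutant and per assay.

I'll leave intensity open. I only know this pattern for porcine cells, so her bovine samples need that confirmation.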